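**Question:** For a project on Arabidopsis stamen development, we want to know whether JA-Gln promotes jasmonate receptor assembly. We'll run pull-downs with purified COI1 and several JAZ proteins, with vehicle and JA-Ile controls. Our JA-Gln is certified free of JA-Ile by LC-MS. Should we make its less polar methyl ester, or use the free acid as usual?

**Best answer:** Most people would worry about contaminating JA-Ile, but your certificate covers that.

Polarity matters when a compound must cross something to find its target, since one that is held back looks inactive. In living kidneys, dye injected under the capsule barely labels collecting ducts, probably because it can't reach them. Similarly, sprayed JA-Ile barely rescues sterile, jasmonate-deficient Arabidopsis although methyl jasmonate works, probably because buds shield the anthers. That leaves another conjugate's failure as a spray uninterpretable.

Exclusion needs a barrier, however, and your purified proteins share a buffer with the compound. An ester would only change the molecule under test. Add the free acid directly, just as you add JA-Ile, and compare the pull-downs normally.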